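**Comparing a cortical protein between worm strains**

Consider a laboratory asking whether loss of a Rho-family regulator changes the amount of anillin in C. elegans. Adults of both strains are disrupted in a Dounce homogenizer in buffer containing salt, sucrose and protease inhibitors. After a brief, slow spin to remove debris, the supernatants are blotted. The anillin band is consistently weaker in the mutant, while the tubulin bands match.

These blots measure only the anillin that stayed in suspension. Without detergent, even a 1,000 rpm spin can remove a large share of a membrane-associated or cytoskeletal protein. If that share differs between strains, redistribution can resemble a twofold loss, or a gain. Replication and tubulin normalization leave this bias intact, so the spin must be treated as a fractionation.

1. Measure the total. Boil about 100 adults in 60 µl of SDS-containing lysis and sample buffer, and load about 25 worms' worth per lane without clearing.
2. Homogenize matched animals without detergent. Save some input and immediately spin the remainder as usual. Record the g-force, since rpm depends on the rotor.
3. Keep the pellet and resuspend it to the volume of its supernatant. Boil both in sample buffer and load equal volumes. Equal protein masses would distort the proportions.
4. If smaller membranes are of interest, spin the supernatant successively faster, matching volumes each time, and identify fractions with compartment markers.
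5. From the first pellet and supernatant signals, calculate p = P/(P + S) for each strain. Confirm that P + S approximates the equivalent input.
6. Provided the loading control partitions alike in both strains, check that the mutant-to-control ratios satisfy: supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).

A higher p with an undiminished total indicates redistribution. A lower total with unchanged p indicates reduced abundance. Both may occur together. Investigate transcription or degradation only once the total is shown to change.

Follow any shift with imaging against a membrane marker, because pelleting does not establish correct recruitment. Aggregates and unbroken tissue also sediment, so confirm that homogenization was comparable.

Evidence on the typical size of this bias is thin, and even related mutants can differ. Measure p in independent preparations of each strain instead of borrowing a correction factor. Cleared lysate is adequate when p is negligible or equal across conditions.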